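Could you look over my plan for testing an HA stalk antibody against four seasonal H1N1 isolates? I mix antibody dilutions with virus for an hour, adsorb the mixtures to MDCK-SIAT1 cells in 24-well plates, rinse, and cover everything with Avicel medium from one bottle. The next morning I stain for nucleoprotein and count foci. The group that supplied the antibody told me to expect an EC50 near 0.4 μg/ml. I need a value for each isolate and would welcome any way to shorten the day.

The usual approach is to preincubate, as you propose, and assume the antibody's work ends at entry. Its flaw is that a focus also requires spread, and your rinse removes the antibody before spread begins. A stalk antibody can get most of its potency from that later period, possibly by binding new HA on infected cells. With a plain overlay, your EC50s could come out roughly tenfold too high.

Put the antibody in the overlay. If you need to save time, preincubation is the step to cut.

1. Adsorb virus to confluent cells for one hour at 37°C, aiming for 30 to 60 foci per well.
2. Replace the inoculum with 0.5% Avicel containing antibody at its full final concentration. Use eight threefold dilutions, from 20 down to about 0.009 μg/ml, and include untreated wells.
3. Incubate for 16 to 20 hours, fix, and stain for nucleoprotein.
4. Count only clusters of five or more infected cells. Set that rule in advance, because counting lone cells would hide blocked spread.
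5. Calculate percent inhibition as 100 × (1 − treated foci / untreated foci), and fit it against log concentration to get the EC50.

Support for skipping preincubation is limited to one antibody in one cell line, so check yours first. Run three schedules together, at least in triplicate: antibody throughout, antibody in the overlay alone, and antibody washed away after adsorption. Take the last series up to about 40 μg/ml. Divide each EC50 by the value for antibody throughout. If the overlay-only ratio is one within replicate variation, you can drop preincubation. A large washout ratio tells you that potency depends on antibody being present during replication.

State the antibody timing and the five-cell rule alongside your four values.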